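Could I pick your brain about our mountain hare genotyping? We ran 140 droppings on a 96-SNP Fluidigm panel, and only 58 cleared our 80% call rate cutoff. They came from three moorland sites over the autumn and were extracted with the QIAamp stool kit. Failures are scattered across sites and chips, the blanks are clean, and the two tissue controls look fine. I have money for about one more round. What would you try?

I'd spend the round on stronger preamplification of the salvageable extracts. Scattered failures with good controls point to scarce or degraded hare DNA in individual droppings, with plant inhibitors the next suspect.

1. Rank the 82 failures by call rate. Those around 50 to 80% are your best prospects, while those below 20% rarely repay the effort.
2. Run a short nuclear hare qPCR on a dozen failures and a few passes, neat and at 1:10. Dilution should cost about 3.3 cycles, and a much smaller shift means inhibition. If so, clean up the extracts and add BSA to the preamplification.
3. For low template, raise preamplification from the standard 14 cycles to about 20 to 25, use more extract, and dilute the product about 1:10 instead of 1:100. Compare two settings on one chip first, if you can afford it.
4. Where you have spare pellets from poor samples, re-extract from a surface wash, shaking the intact pellet in lysis buffer, and elute in 50 to 75 µl.
5. Run the best candidates in duplicate with blanks and a few previous passes, since extra cycles won't cure allelic dropout.

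Before spending anything, recluster without the tissue controls, drop consistently bad loci and recalculate call rates. For individual identification, 40 to 50 reliable, informative SNPs are usually ample, so some failures may already be usable. If you must recollect, fresh pellets on snow generally do much better. Try washing them at collection and promptly freezing just the liquid, which can give far better call rates than freezing pellets to shave later. The benefit is uncertain for hares and for pellets over a couple of hours old, so check a few by qPCR first.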